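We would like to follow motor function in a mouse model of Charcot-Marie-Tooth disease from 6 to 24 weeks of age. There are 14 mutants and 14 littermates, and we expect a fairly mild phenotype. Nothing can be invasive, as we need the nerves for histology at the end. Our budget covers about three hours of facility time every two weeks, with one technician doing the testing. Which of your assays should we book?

Book the balance beam and grip strength as your core tests. Foot slips are sensitive to mild sensory and motor loss, while grip tracks the distal weakness typical of CMT. Three hours gives you only about six minutes per mouse, including cleaning, so I'd alternate sessions:

- At weeks 6, 10, 14, 18 and 22, film two crossings each on 12 mm and 6 mm beams, and score hindfoot slips outside your booked time.
- At weeks 8, 12, 16, 20 and 24, measure forelimb and all-limb grip, averaging three pulls each. Hindlimb grip is better if your technician can measure it reproducibly.
- At every visit, record weight and hindlimb clasping during a ten-second tail suspension.

Try to arrange two short beam training sessions in week 5, or your baseline will partly measure learning. If time allows, add a final narrow beam run at week 24 to match the histology. Keep the technician blind to genotype and test at the same time of day.

Automated gait analysis can replace the beam if your model has a known gait defect, but it is slower and needs matching for walking speed. I'd skip rotarod, which often misses mild neuropathy. Do consider nerve conduction under terminal anesthesia, recording from one side and keeping the other for histology, since it may show a deficit even if behavior doesn't.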